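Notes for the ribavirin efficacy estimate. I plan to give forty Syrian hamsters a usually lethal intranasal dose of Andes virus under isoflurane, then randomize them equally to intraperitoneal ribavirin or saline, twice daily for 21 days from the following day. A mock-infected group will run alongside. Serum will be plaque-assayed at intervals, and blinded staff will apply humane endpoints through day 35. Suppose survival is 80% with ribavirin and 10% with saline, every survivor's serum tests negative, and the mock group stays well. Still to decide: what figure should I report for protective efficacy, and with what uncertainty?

The estimate begins with the inoculum, some of which may be swallowed or sneezed out, leaving an animal uninfected. Negative serum cannot distinguish such an animal from one that controlled its infection. However, 18 of 20 saline animals reach the endpoint, so failed exposure is probably no more than about one in ten. Randomization follows inoculation, so failures should fall similarly in both arms, where they cancel in the risk ratio. If two animals per arm were never infected, mortality would be 4 of 18 against 18 of 18, giving exactly the same efficacy. Explaining away the benefit would require most of the treated arm to have been missed by chance, which is not credible. Antibody to nucleocapsid in survivors could document infection, but excluding seronegative animals would bias the estimate, since early treatment may itself prevent seroconversion.

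The next place an outcome could be lost is after treatment stops. Ribavirin might postpone disease, and virus can persist in tissue when serum plaque assays are negative. Follow-up extends about two weeks beyond the last dose, roughly the length of an untreated disease course, so substantial rebound should be starting to show. Unless treated animals are sickening or dying near day 35, this only calls for stating the time horizon. Any such late illness would justify longer observation.

The figure to report is 78% protective efficacy against death or humane endpoint through day 35, calculated as one minus the ratio of 4/20 to 18/20. The risk ratio is 0.22, with a standard error of about 0.45 on the log scale, giving an approximate 95% confidence interval for efficacy of 46% to 91%. The raw survival counts, 16/20 versus 2/20, should accompany it, along with the absolute benefit of 70 percentage points (95% interval roughly 40 to 84). This applies to treatment begun one day after exposure and does not establish sterilizing protection.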